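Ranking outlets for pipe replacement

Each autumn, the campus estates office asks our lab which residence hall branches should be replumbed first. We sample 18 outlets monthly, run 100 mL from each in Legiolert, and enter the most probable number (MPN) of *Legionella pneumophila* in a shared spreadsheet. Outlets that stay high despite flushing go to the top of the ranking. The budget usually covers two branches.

1. Before discarding any tray, test randomly chosen positive wells, large and small, by *L. pneumophila* PCR under BSL-2 containment. Other bacteria also turn wells brown or cloudy, and a resident population can put its outlet first every month.
2. Do this for every outlet, because one branch can give true positives while its neighbor gives mostly false ones. Blanks, positive controls, and dilutions cannot identify the growth.
3. Test enough wells for the decision. When all n confirm, the one-sided 95% lower bound on the true fraction is 0.05^(1/n), or 74% for ten.
4. If all confirm, record the MPN and n. Otherwise, test the remaining positives and recalculate from confirmed large and small wells, or record "unquantifiable." Never scale by the fraction confirmed, since MPN is nonlinear.
5. Collect a liter so that the surplus can be concentrated for BCYE plating and qPCR. Full trays with negative plates and sporadic qPCR detections suggest interference.
6. Rank branches on confirmed values only. Where trays are gone, mark the entries presumptive and resample, since those outlets may still be contaminated.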